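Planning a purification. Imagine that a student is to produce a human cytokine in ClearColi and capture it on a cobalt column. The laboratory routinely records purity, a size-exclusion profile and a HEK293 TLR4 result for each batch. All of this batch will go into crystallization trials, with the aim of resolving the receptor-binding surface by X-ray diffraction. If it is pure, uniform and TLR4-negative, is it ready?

How clean a protein must be depends on its use. Further work is called for when ClearColi protein is destined for immune cells. Affinity-purified material can pass a TLR4 test and still strongly activate THP-1 reporters with added TLR4, MD2 and CD14, while their parent line responds weakly despite sensing synthetic TLR2 ligands well. For such work, one keeps a polymyxin B resin step, which strongly reduces the activity, and compares treated with untreated protein at matched concentrations on the engineered reporters. Alternatively, one avoids the background through mammalian expression.

Here the whole batch is going into crystallization drops. Although a cytokine is an immune protein, no living cell takes part in the measurement, and structural work is insensitive to these bacterial ligands. Resin treatment would take time and risk losing protein to remove an activity that diffraction does not register.

The ordinary criteria of purity, uniformity and stability on concentration are therefore sufficient. The student should omit the resin and the extra reporter assay, concentrate the protein and set up the trays.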